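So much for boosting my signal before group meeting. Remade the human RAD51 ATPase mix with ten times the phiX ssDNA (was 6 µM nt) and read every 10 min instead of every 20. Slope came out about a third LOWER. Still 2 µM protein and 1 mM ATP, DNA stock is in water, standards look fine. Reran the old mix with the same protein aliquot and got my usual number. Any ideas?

You've most likely overshot the DNA optimum. On long ssDNA, human RAD51's ATPase rate peaks near three nucleotides per monomer and falls with excess DNA. Your 6 µM nt already matched 2 µM protein, and you're now at 30 per monomer. The excess may spread RAD51 into shorter, less active filaments, though the mechanism isn't settled.

A less likely candidate is something inhibitory carried over from the DNA prep, such as EDTA or ethanol, even though the stock is in water. Reading more often shouldn't matter unless it cooled the samples or you fitted an earlier time window, so compare slopes over the same interval.

To separate these and find the peak in your buffer, run 3, 6, 12 and 60 µM nt side by side on one schedule, plus 60 µM of desalted DNA. If cleanup restores the rate, it was carryover. If both high-DNA reactions stay slow, it's probably the ratio, and if neither is slow, suspect the read schedule.

For group meeting, raise protein and DNA together. Try 4 µM RAD51 with 12 µM nt, keeping ATP at 1 mM and the final salt matched, which should roughly double the slope. If protein is scarce, run the old mix twice as long with a no-protein blank. Human RAD51 is slow enough that you'll have plenty of ATP left.

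Stay near the peak if you compare mutants, too, since excess DNA can pull wild type down to a slow mutant's rate and hide the defect.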